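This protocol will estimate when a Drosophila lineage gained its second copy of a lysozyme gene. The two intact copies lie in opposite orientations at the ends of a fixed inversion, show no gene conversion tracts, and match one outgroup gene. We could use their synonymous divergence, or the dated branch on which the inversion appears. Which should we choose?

Copies at breakpoints invite caution, because they can be older than the rearrangement that placed them there. If an inversion splits an existing tandem pair, their divergence overstates its age. That may well have happened here, but you are asking when the gene was copied. Divergence measures that under either history, whereas the inversion's branch could be too recent. Take the first option.

1. Align the two coding sequences by codon.
2. Estimate synonymous divergence, K, correcting for multiple substitutions.
3. Calculate T = K/(2r), with r = 0.011 per site per million years.
4. Report T, with its uncertainty, as the age of the duplication.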